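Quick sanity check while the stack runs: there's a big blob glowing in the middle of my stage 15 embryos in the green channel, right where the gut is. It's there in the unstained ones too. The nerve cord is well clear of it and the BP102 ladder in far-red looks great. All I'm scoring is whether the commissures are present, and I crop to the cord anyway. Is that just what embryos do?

Yes, that's normal yolk autofluorescence. By stage 15 the midgut has enclosed the remaining yolk, which glows strongly in green, and seeing it in unstained embryos confirms it isn't your staining. It won't affect commissure scoring in far-red, so let the stack run and crop as usual.

- If you use automatic contrast, apply it after cropping so the yolk doesn't set the green display range.
- For figures, project only the slices containing the cord, which keeps the underlying gut out of the picture.
- The blob is handy for staging, since the midgut goes from a single sac through its first constriction at stage 15 to four chambers at stage 16.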